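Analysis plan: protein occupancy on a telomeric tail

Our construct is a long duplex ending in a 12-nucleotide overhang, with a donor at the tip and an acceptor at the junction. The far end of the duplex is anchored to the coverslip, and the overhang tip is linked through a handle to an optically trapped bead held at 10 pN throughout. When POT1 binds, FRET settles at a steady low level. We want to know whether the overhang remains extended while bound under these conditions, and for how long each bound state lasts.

We will analyze the existing dye pair in the ordinary way. Low tip-to-junction FRET is ambiguous when the tip is free, because it can curl toward a stretch of duplex away from the acceptor. In that case, acceptors at several depths must be compared before claiming extension. Here the trap continuously pulls the tip away from the duplex. Doubling back by even a few nanometers against 10 pN would cost many times the thermal energy and would shorten the tether. Extra acceptor positions are therefore unnecessary.

1. We will retain single tethers that held the set force, and discard fluorescence data after either dye bleaches.
2. We will measure the bare and bound FRET levels at that force.
3. We will assign states in individual traces, checking the bead record for accompanying length changes.
4. We will fit bound dwell times, treating events cut short by bleaching or tether breakage as censored.

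A steady low signal with a steady tether length will be reported as an extended bound overhang at 10 pN, within our time resolution.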